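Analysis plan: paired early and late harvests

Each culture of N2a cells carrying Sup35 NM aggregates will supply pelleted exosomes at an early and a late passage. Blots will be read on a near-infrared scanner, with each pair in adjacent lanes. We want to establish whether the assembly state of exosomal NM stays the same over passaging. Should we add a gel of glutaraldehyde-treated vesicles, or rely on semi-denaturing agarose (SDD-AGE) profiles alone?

We will add the glutaraldehyde gel, since preparations that match by SDD-AGE can differ markedly in small oligomers after cross-linking. NM-matched exosomes will receive 0.005% glutaraldehyde for 15 minutes at 37°C before any detergent, followed by a Tris stop, SDS-PAGE and blotting. Comparisons will be qualitative. Every blot will include soluble-only exosomes, which give a smear that their lysate does not. Because uneven cross-linking or packing could contribute, we will report a change in assembly state only if it persists at equal total protein, at lower and higher doses, and after sonication.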